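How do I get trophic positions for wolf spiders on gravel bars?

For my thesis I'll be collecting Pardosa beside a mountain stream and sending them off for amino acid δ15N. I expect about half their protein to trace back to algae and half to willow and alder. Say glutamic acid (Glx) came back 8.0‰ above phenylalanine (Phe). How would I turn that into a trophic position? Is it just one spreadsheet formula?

**Best answer**

It takes two, and the important one gives the spider its own enrichment:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

The other supplies the producer baseline, β_mix = 3.4f − 8.4(1 − f), where f is the proportion of dietary protein originating in algae.

The formula you'll usually see treats every link as adding about 7.6‰ to Glx−Phe. Wolf spiders on stream banks appear to add a good deal less, so it probably undercounts them. With your numbers, β_mix is −2.5‰ and the usual formula gives 1 + 10.5 / 7.64, or about 2.4, which would suggest a partly vegetarian spider. The version above, which assumes one spider link, gives about 3.1.

Do estimate f from your samples, since being off by 0.1 moves the answer by about 0.15. Also, 1.89‰ is a working value, so carry a standard deviation of 1.39‰ on it, along with 0.6‰ on 7.64, 0.9‰ on algal β, 1.6‰ on plant β and your errors in f and the readings. Then use the spider formula for every Pardosa row.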